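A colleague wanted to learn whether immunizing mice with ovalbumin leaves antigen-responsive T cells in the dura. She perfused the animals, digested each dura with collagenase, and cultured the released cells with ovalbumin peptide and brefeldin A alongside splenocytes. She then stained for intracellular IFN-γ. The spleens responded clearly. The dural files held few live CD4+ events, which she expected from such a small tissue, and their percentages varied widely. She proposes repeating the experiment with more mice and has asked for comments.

The most useful change is to give the peptide to the whole dura and use collagenase only afterwards. Dural immune cells reportedly survive stimulation much less well once dissociated, so the preparation may be contributing to her sparse events. Extra mice would not restore those cells or remove any bias from selective death. The repeat should run as follows.

1. Perfuse to clear circulating cells, then lift each dura from the skullcap in ice-cold PBS, keeping it in one piece.
2. Immerse it in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL cognate peptide and brefeldin A as the supplier directs. Allow 4 hours at 37°C in 5% CO₂. Include no-peptide duras and duras from unprimed mice.
3. Move the tissue into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C.
4. As sensible but untested precautions, keep brefeldin A in that digest, since its block is reversible, and pellet the stimulation medium to return any escaped cells to the sample.
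5. Vortex, pipette firmly, strain through 70 µm mesh, wash twice in cold PBS and transfer to a V-bottom plate.
6. Apply viability dye and surface antibodies, then fix, permeabilize and stain for IFN-γ.

Only one laboratory has described the benefit, without numbers, and its size with peptide is uncertain. Before scaling up, she should try both orders on a few matched duras with identical reagents. She should compare viability, signal above an intact dura given brefeldin A alone, and absolute live CD4+ counts, because cells that have disintegrated never register as dead.

Her splenocytes should still be stimulated in suspension. Any comparison between the two organs must acknowledge that they were handled differently.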